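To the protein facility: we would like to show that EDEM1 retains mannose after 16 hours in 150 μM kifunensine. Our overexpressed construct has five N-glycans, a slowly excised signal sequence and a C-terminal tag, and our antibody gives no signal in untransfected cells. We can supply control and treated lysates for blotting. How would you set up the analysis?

Antibody specificity is the usual worry, but your blank untransfected cells answer that.

A plain blot, though, would identify the change by a single physical property, and things alike in that property pass for each other. Two phages of similar density can form one gradient band and be reported as one. Here, an uncleaved signal sequence would weigh about as much as the extra mannose, a few kilodaltons, and exaggerate the apparent glycan change.

EDEM1 treated this way still runs high once deglycosylated, possibly because cleavage is delayed, so a shift alone won't prove your point. We will denature both lysates and run each with and without PNGase F, with the digests adjacent and checked for completeness. You can attribute to N-glycans only the part of the gap that closes.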